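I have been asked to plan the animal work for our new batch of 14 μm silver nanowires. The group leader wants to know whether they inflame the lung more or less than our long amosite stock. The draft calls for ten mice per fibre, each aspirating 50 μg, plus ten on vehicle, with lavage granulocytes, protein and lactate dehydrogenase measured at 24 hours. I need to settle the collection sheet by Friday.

Everything on this draft comes out of the same fluid, and that bothers me. At this dose amosite produces the worse lesions, yet its granulocyte count can fall below that of the wires and even sit near vehicle. Protein and lactate dehydrogenase can overlook the lesions too, so three quiet readings would not reassure me. I need to see tissue.

I will wash only one lung per mouse and write down the volume recovered. The other will be fixed unwashed, coded, and scored for thickening and for infiltrates around bronchioles and vessels. Both get a neutrophil stain.

I should also list fibre numbers, as the amosite supplies only about a quarter as many per microgram. For the wires, I divide dose mass by density × π × diameter² × length / 4.

If the orders match, lavage can carry the comparison. If not, my first try will be two separate rankings, with the pair marked unresolved. Unwashed lung goes on Friday's sheet for every animal.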